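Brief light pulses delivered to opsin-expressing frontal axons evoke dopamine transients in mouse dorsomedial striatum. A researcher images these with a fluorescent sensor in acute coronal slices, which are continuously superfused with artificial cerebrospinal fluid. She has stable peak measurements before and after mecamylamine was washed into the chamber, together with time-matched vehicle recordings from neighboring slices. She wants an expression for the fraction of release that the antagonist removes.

Cortical axons excite cholinergic interneurons, which activate nicotinic receptors on dopamine axons. Write the baseline peak as B = N + R, where N requires those receptors and R does not, assuming an approximately linear sensor.

Let the drug remove a fraction f of N, and let rundown scale the whole signal by k. The later peak is then P = k(B − fN). Vehicle slices give k as their late peak divided by their early peak. Rearranging gives:

fN/B = 1 − P/(kB).

A small value can therefore mean either little nicotinic dependence or ineffective block. That ambiguity matters in living mice, where systemic mecamylamine can spare optogenetically evoked dopamine and infusion at the recording site is needed.

Here the tissue is a superfused slice. The antagonist already reaches the recorded region directly, at a concentration set by the bath, so the ordinary wash-in comparison is appropriate.

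She should keep both peaks on one scale, compute 100 × [1 − P/(kB)] for each slice, and summarize by mouse. This is the percentage of release that is sensitive to mecamylamine.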